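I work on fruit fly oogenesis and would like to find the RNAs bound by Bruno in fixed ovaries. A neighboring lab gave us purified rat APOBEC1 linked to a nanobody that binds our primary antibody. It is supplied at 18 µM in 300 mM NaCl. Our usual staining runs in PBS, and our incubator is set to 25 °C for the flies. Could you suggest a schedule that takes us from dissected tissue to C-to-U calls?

Following your staining routine would probably yield an almost empty map and the false impression that Bruno binds very little. Either PBS or your fly incubator could cause that. A purified APOBEC1 fusion can give no Sanger-detectable editing at 75 mM NaCl or at 25 °C. It needs low salt and 37 °C, whatever animal supplied the tissue.

1. Prepare editing buffer with 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and about 20 mM final NaCl.
2. Test 1.2 µM fusion on 0.1 µM of an RNA around 300 nucleotides long. Adding 2 µL of your stock to a final 30 µL supplies 300 × 2/30 = 20 mM NaCl, so add no further salt to this tube.
3. Incubate for 16 hours at 37 °C, with a no-enzyme control and parallel tubes at 50, 75 and 150 mM. Do not skip these, because the limits come from a single construct and other groups' findings are mixed.
4. Sanger sequence the RT-PCR products and calculate T/(C+T) on the sense strand. Look for about 25% at unpaired cytosines following A or U, and treat less than 5–10% as noise.
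5. Stain fixed, permeabilized ovaries with the primary antibody. Bind the fusion and wash off the excess in PBS on ice, where cold and salt restrain editing until it is in position. Try several doses around 1 µg/mL, since too much and too little both cost specificity.
6. Rinse twice with cold editing buffer, draining well so that little PBS remains around the tissue.
7. Incubate in editing buffer overnight at 37 °C, then extract and sequence the RNA.
8. Expect considerable background. Keep clusters present in three replicates and subtract those in buffer-only ovaries. Confirm that known targets, such as oskar, are enriched relative to ovaries given no primary antibody.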